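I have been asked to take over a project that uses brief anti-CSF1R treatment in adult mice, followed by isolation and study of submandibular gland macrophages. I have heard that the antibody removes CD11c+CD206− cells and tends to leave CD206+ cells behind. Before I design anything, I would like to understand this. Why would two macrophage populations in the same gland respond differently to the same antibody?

I cannot give a settled reason. Perhaps established CD206+ cells need the signal less urgently, or perhaps the antibody fails to block all their receptors. I can rule out complete independence from CSF1R, because lifelong absence of a Csf1r enhancer lowers both populations.

More important for my design, only half of what I heard is dependable. CD11c+CD206− cells do fall markedly. CD206+ cells are comparatively spared or markedly depleted according to whose lab does the experiment, and the discrepancy has not been traced to dose, route or any other cause. If I assume survival, I risk running out of cells and mistaking a double depletion for a single one.

I will therefore cost the project as though 5–20% of each subset remains. That is just a guess to use until I have counts.

To get those counts, I will put three or four mice through our exact regimen, with an equal number on isotype antibody, matched in age and sex. One gland from each will go to flow cytometry with counting beads. I want cells per gland, because most of the CD45+ pool consists of macrophages and a shrinking subset can retain its share. The second gland will be sectioned for IBA1 and for CD163 in place of CD206, given reports that flow misses some CD206+ cells.

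If sections and flow agree that CD206− cells are lost and CD206/CD163+ numbers are maintained, I can call the treatment selective in terms of numbers, without assuming normal function. If both drop, even by different amounts, I will attribute effects to neither individually.

Then, for each subset, I will multiply the cells I need by 1.5, divide by the yield per treated mouse and round up. Whichever demands more mice sets the replicate size. I will request the pilot animals first and hold the main order until that calculation is done.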